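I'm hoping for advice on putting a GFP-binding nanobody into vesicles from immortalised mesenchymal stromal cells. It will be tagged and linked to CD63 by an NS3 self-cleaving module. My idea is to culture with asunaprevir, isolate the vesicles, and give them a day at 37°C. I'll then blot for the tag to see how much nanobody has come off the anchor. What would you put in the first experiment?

Your design depends on NS3 cutting after isolation, which is where it stalls with Cre in suspension 293 cells. There, asunaprevir leaves cargo almost wholly tethered, drug-free production gives cleaved cargo plus some fusion, and warming either preparation for up to three days adds nothing appreciable.

Whether your nanobody and stromal cells behave likewise is untested. Make vesicles with and without inhibitor, isolate them cold, and blot equal amounts before and after warming. Leave out both drug and incubation unless they beat the untreated, unwarmed sample for cleaved nanobody.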